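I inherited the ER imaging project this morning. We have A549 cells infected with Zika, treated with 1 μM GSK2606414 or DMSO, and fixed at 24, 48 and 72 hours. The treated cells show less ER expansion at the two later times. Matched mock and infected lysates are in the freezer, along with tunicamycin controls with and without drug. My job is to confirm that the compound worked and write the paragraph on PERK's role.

I could just show the PERK shift disappearing at 24 hours, but that would overstate selectivity. Under these conditions I should expect partly weaker IRE1α phosphorylation at 48 and 72 hours, exactly when our images differ. That expectation rests on little evidence, so our own lysates must decide.

I'll run every time point and the controls for PERK, phospho-IRE1α, total IRE1α and actin. ATF4 and XBP1 splicing won't save me any work, since they die away even with the sensors still phosphorylated.

With R as phosphorylated over total IRE1α, I need 100 × (1 − R with drug / R with DMSO) for each harvest. I must check that we have at least three independent experiments for a paired test on log ratios. I'll also graph totals, in case protein loss is propping up R.

If the late signal falls, I'll titrate at 48 hours and read both sensors, though I doubt any dose will separate them. Failing that, my paragraph will say both were affected, and crediting PERK with ER expansion will wait for a knockdown.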